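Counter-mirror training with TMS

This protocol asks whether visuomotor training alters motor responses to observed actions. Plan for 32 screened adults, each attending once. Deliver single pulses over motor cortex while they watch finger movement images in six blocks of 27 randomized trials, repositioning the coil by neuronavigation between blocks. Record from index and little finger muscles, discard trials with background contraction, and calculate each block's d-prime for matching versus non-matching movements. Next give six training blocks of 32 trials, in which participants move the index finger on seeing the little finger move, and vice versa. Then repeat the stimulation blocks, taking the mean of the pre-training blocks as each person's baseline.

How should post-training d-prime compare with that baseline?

Post-training d-prime should be lower than baseline on average. Expect the usual advantage for matching movements to weaken, with a full reversal below zero less likely after only 192 training trials.

Before training, watching a finger move tends to increase motor evoked potentials in the muscle that would make that movement. The index muscle responds more to observed index movements, and the little finger muscle to observed little finger movements. This gives a positive, usually modest, d-prime. Training repeatedly pairs each sight with the opposite action, so seeing the index finger move begins to recruit the little finger representation, and vice versa. The new associations compete with the established ones, bringing the matching and non-matching response distributions closer together.

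Because the post-training blocks always come later, fatigue, repeated stimulation or the finger exercise itself could shift overall corticospinal excitability. Such a shift is unlikely to imitate the predicted effect. Matching and non-matching trials are randomly interleaved within each block, so both share it, and d-prime expresses their difference relative to that block's variability. Scaling all responses up or down leaves it unchanged. Neuronavigation limits coil drift, and rejecting trials with background contraction removes responses inflated by overt muscle activity.

Individual block estimates will be noisy, since 27 trials leave few observations per condition. Use each person's mean post-training d-prime minus their six-block baseline as the main measure, and test that difference across the 32 participants. Some individuals will show no decrease. Plot the blocks in order as well, because the effect may be strongest soon after training and fade as participants again watch without responding.

A reliable decrease would support the conclusion that brief visuomotor experience changes the muscle specificity of motor responses to observed actions.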